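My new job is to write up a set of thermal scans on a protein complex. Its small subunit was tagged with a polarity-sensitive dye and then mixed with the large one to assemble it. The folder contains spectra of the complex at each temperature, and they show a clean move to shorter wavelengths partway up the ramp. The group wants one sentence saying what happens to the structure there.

I am tempted to write that the dye becomes buried, but this subunit can come off, and I have never seen its spectrum alone. A free subunit can be the bluer form, as with AEDANS-labelled myosin essential light chain. So I need free and bound spectra in the same buffer before heating, plus a heating scan of the free subunit. If it starts bluer and stays unchanged, I will suspect release and look for it in supernatants of heated samples. If the starting spectra coincide, release cannot be the whole story.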